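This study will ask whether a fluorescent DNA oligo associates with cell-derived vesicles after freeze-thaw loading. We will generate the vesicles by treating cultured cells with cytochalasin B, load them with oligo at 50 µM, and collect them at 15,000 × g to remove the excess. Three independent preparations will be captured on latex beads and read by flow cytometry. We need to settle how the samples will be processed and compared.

Keep the pelleting step and analyse the cleaned vesicles as planned. Cleanup is a known problem for small HepG2 extracellular vesicle preps, where about 15 µg loaded by freeze-thaw or sonication loses nearly all its oligo signal on beads after one ultracentrifugation. Our material consists of cytochalasin-B-induced vesicles, loaded at 50 µM and collected at only 15,000 × g. Under those conditions the vesicles keep a clear signal, whatever accounts for the loss in the HepG2 preps.

The work will proceed as follows.

1. Divide each preparation into equal portions, one to receive oligo and one to receive buffer. The buffer portion will show the background fluorescence of vesicles on beads.
2. Prepare a third tube containing 50 µM oligo without vesicles. This will show any signal from oligo that is carried over and sticks to the beads.
3. Put all three tubes through the same freeze-thaw cycles.
4. Centrifuge at 15,000 × g, remove the supernatants, and resuspend the contents in equal volumes of buffer.
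5. Incubate each sample with the same amount of aldehyde/sulfate latex beads, then block and wash the beads. Use a dilution at which signal follows vesicle amount, so that saturation does not hide differences.
6. Acquire all samples with the same cytometer settings, gate on single beads, and record median intensity in the oligo channel.
7. Compare the loaded sample with both controls within each preparation. Report all three preparations, treating the preparation as the unit of replication.

Fluorescence consistently above both controls will be reported as vesicle-associated oligo, which is the quantity this study asks about. We will use the resuspended 15,000 × g pellets for the primary analysis.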